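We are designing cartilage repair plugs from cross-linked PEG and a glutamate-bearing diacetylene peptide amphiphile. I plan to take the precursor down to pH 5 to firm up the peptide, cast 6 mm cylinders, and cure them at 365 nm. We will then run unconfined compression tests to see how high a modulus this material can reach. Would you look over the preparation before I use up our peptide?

Leave out the acid, and bring the peptide, PEG and cross-linker each to pH 7 before combining them. Although acid often gels these anionic molecules, your reinforcement also depends on the UV reaction. In one such glutamate-bearing system, that reaction is weaker at pH 5, and the cured PEG composite is only around half as stiff as at pH 7. Your sequence could have a different optimum, so compress a few pilot plugs made at each pH, with and without UV. Cast the main batch at pH 7 unless the acidic pilots cure stiffer.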